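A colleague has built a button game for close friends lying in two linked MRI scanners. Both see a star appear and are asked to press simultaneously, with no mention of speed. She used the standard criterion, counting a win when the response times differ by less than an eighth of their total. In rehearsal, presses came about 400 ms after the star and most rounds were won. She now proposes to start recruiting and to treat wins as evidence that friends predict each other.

These wins do not yet demonstrate prediction. At 400 ms, the criterion allows a 100 ms gap. If each friend reacted independently with a standard deviation of 50 ms, they would win over 80% of rounds by arithmetic alone. Saying nothing about speed leaves that route open.

The essential revision is to make fast presses earn less tolerance. Express each response time (RT) in seconds from the star's appearance. Convert values under 1.6 s to A = (exp(RT) − 1)/2.5, and let A = RT for the rest. Declare a win when |RT1 − RT2| < (A1 + A2)/8. Do not convert the times on the left, as that would remove the penalty. The tolerance at 400 ms becomes about 49 ms, which those independent friends would still meet roughly half the time.

The instructions should ask friends to press together, to think beforehand about how soon they will respond, and to expect a harder task if they are quick. They should reveal neither the calculation nor the 1.6 s boundary. Add a 5 s planning interval, allow 6 s to respond, and penalize false starts and omissions.

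This remedy has only pilot support, and experience elsewhere is mixed. Before recruiting, she should have some pairs react flat out and others coordinate. If speed wins as often, she should tighten the fast end without creating a noticeable jump. She should also examine RT distributions and raw gaps, since delaying can earn wins without improving precision, and confirm that friends outscore people paired only on paper. Runs should be inspected separately because performance is likely to change.

The paper pairings also supply a coherence baseline to subtract, reducing effects of the common task. As the rounds will be longer, she should select the frequency band from the spectrum averaged over every condition. The revision is not known to increase interbrain coherence. Only if exact replication is her aim should she retain the standard criterion, and she should then report the frequency of racing.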